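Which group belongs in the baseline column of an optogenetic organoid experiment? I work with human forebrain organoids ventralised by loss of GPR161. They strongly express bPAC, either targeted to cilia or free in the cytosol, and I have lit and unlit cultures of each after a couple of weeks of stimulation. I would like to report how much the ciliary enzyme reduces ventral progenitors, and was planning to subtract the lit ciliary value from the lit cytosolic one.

That subtraction could report almost no rescue when the ciliary enzyme has worked well. With high expression and weeks of light, cytosolic bPAC also suppresses ventral fate, much as forskolin does, so you would be comparing two active treatments. Use each line's unlit cultures as its baseline and calculate the dark ventral fraction minus the lit fraction. Check the parental mutant under both conditions for effects of light itself. Evidence comparing the compartments is sparse, so estimate the construct-by-light interaction with a confidence interval, and regard the cytosolic enzyme as active unless your dose and duration demonstrably separate them.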